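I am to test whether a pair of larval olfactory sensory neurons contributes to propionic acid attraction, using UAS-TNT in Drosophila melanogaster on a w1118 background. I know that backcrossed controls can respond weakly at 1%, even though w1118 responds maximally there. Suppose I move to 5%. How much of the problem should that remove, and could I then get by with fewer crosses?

I can expect it to remove enough to make the experiment work, since 5% is a workable dose for detecting silencing effects. That doesn't promise controls identical to w1118, and 5% isn't established as the best dose.

Nor does more acid tell me why the controls were weak. The active TNT strain may reduce attraction without any driver, or leftover background differences or batch variation may be to blame. With only an inactive TNT comparison, I could still attribute a strain effect to my two neurons. All four crosses therefore stay: active and inactive TNT, each with and without the driver.

This driver is new to me, so I'll check that all three controls are clearly attracted, with w1118 alongside. Then I'll test the four genotypes together, on about 20 plates each, and use ANOVA with post-hoc tests. Whatever I find will apply to 5% alone, because 1% may recruit other pathways.

I'll plan on 5%, and claim a contribution only if silenced larvae are less attracted than both driverless active TNT and driver with inactive TNT.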